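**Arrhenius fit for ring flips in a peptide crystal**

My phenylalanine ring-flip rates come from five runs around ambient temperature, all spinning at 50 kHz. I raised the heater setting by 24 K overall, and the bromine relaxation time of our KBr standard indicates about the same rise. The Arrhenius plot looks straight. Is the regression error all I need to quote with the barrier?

No, because your temperature axis could dominate the error. Even when it mirrors the heater, KBr T1 can inflate the rise by half, lowering your barrier by a third. Experience varies between laboratories, so find out directly.

Under your running conditions, collect T1 alongside the ⁷⁹Br shift (−0.025 ppm/K, corrected for drift and tied to a known slow-spinning temperature). They may sit 10 K apart. Let sealed neat methanol decide, converting its hydroxyl–methyl gap Δ in ppm with T(K) = 409.0 − 36.54Δ − 21.85Δ². Refit on that scale if a second thermometer confirms its span within 2 K.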